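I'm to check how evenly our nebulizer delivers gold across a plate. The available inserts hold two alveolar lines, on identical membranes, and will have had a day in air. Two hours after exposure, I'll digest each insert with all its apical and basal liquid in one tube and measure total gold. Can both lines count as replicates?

Mixing groups is risky when a trait that separates them also enters the score. In neural recordings, pairs that fire in opposition can rank as strongly connected, because the score rewards any predictability.

My lines may well differ severalfold in surface liquid depth. A deeper layer dilutes particles and lengthens their path, probably lowering early basal gold and making the cells look slow. To affect me, though, it would have to change the quantity I'm measuring.

Everything goes into one tube. Gold still in the surface liquid counts exactly as much as gold that has crossed, so depth can redistribute it without altering my total. I'll treat inserts from both lines as replicates, calculate gold per cm², and compare plate positions as usual. I need neither depth measurements nor separate rinses.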